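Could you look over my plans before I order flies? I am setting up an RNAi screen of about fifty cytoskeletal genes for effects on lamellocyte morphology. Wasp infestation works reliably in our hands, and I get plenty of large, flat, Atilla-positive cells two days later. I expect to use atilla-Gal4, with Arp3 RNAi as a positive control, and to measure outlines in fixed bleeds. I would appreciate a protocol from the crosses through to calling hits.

Lamellocytes develop in roughly two days, which leaves little time for protein made before RNAi begins to disappear. Since atilla-Gal4 comes on only during differentiation, it risks giving you false negatives.

Order Tep4-Gal4, Bloomington 76750, instead. People think of it as a prohemocyte driver, but it also drives expression in lamellocytes, where it is stronger than atilla-Gal4. Among the alternatives, msnF9-Gal4 starts late, HmlΔ-Gal4 is off in lamellocytes, and Hemese-Gal4 misses most of the lymph gland while also hitting plasmatocytes.

Replace your Arp3 control as well. Lamellocytes keep their appearance after Arp2/3 or WAVE knockdown, so a working screen would seem broken.

1. Set up crosses at 25°C with two or more hairpins per gene, preferably with UAS-Lifeact-GFP in the driver stock.
2. Run luciferase RNAi as your baseline, and use frl, Rac2 or Cdc42 RNAi to confirm that you can produce star-shaped cells.
3. Infest the offspring and bleed them as third instars. Leave out prepupae, which have bigger, longer lamellocytes.
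4. Allow an hour of spreading on coverslips coated with 0.5 mg/ml concanavalin A, then fix and label with anti-Atilla and phalloidin.
5. Compare area and circularity (4π × area / perimeter²) with the baseline, looking for agreement between hairpins. Score dorsal ruffles too, because capping protein loss increases them without affecting outlines.
6. Where antibodies allow, verify that the target fades from lamellocytes but remains in adjacent plasmatocytes, particularly for negatives. So far this is established only for Frl and WAVE. Check that Atilla and GFP levels hold steady.
7. Repeat any cross that yields few lamellocytes with a later driver, and test encapsulation before claiming an immune defect.

The driver ranking rests on reporter brightness rather than knockdown. You can check it by crossing each driver to the same nuclear fluorescent reporter and measuring background-normalized intensity in lamellocytes.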